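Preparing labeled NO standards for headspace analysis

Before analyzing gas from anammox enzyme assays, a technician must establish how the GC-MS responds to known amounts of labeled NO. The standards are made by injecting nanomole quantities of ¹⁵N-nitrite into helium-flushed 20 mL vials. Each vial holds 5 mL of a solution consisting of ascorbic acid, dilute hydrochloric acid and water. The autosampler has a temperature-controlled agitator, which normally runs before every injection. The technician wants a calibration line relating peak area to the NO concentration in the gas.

The usual practice is to shake a vial so that gas and liquid equilibrate quickly. Its flaw appears when the vial contains working anammox extract: in ascorbate and phenazine assays, shaking has been observed to lower the activity being measured. That finding is thinly supported and has no established mechanism, but it justifies incubating such extracts at rest unless a direct comparison favors shaking.

These standards contain no enzyme. Ascorbate reduces nitrite chemically in acid, and the quantity of interest is the final amount of gas. Agitation simply brings this fairly deep liquid to equilibrium sooner, so the agitator should be used as normal.

1. Prepare fresh 0.1 M ascorbic acid in 0.1 M hydrochloric acid, and dispense 5 mL per vial.
2. Seal the vials and purge both liquid and headspace thoroughly with helium, because oxygen consumes NO.
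3. Inject 0, 10, 25, 50 or 100 nmol of ¹⁵N-nitrite in a small, constant volume of deoxygenated water. Prepare each level in triplicate.
4. Agitate at 25 °C. Establish the time required by analyzing extra vials at increasing intervals until the signal levels off, and then use that time throughout.
5. Inject a fixed volume of headspace and integrate the labeled NO peak at m/z 31.
6. Calculate the gas concentration as C = n / (Vg + K × Vl). Here n is the amount of NO, equal to the nitrite added if conversion is complete, and Vg and Vl are the gas and liquid volumes. K is the ratio of dissolved to gaseous concentration from Henry's law, about 0.047 for NO in water at 25 °C.
7. Plot blank-corrected peak area against C, fit a line and verify it with an independently prepared standard. If the lowest standards read too low, check for air leaks.

The finished line converts peak areas to headspace concentrations for samples injected under the same instrument conditions.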